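On a quick read, I could take it that alpha-1-antitrypsin simply makes blood cells release something that calms inflammation. Yet only some commercial preparations do this, even with protein concentration and buffer matched. The difference probably lies in a free thiol group left by certain purification methods.

Pentobarbital has a similar catch. One brand used to euthanise rats nearly silences their excised arteries' response to flow, while another spares it at the same dose, possibly because of additives. In both cases, an ingredient gets credit for something peculiar to a product.

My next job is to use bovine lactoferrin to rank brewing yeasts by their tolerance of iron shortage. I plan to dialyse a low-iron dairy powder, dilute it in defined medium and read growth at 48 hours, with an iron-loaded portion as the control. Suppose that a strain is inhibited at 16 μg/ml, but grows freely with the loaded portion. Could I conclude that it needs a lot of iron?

I too would be letting one product speak for a molecule. My counterpart to the thiol or the additives is fragment content. Pure, intact lactoferrin can stay about 16-fold weaker than fragment-rich powder even when it carries less iron, so empty sites don't predict potency. Fragments probably account for the gap, and I might label a peptide-sensitive strain as iron-hungry.

My controls wouldn't catch that. Dialysis may retain fragments, and iron loading makes lactoferrin resist proteolysis, which may limit peptide release.

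So I can't conclude it yet. I'll add an intact product and inspect both by SDS-PAGE at 2 and 100 μg per lane. Then I'll test each untreated, depleted and loaded, remeasuring protein and iron first. If the depleted powder still far outperforms the depleted intact protein, I won't report the ranking as one of iron requirement.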